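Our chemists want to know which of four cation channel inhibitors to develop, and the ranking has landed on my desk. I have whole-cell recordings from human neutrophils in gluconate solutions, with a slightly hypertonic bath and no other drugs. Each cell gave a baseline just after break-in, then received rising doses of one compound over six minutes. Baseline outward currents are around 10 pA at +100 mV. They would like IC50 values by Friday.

The ranking depends on whether the current left at each dose is cationic. Dialyzing a neutrophil activates LRRC8A anion current over minutes without any swelling, and gluconate still carries it. Here dose rises with time, so the highest doses coincide with the most contamination. A good inhibitor could look weak, while one that also blocks anion channels could win unfairly. Subtracting the early baseline cannot fix that.

Before fitting, I will run vehicle alone for six minutes, then exchange bath gluconate for chloride, matching free divalents and correcting junction potentials. A rise in outward current exposes the anion pathway.

Unless its contribution in gluconate proves negligible, we must repeat the dosing with 100 µM NPPB present throughout and pipette ionic strength near 150 mM. I will first check in amphotericin perforated patch, where the anion current stays essentially absent, that NPPB spares our target. If it does not, we will rank the compounds in perforated patch without it. Support for NPPB in gluconate is qualitative, so I will repeat the chloride exchange before trusting any IC50.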